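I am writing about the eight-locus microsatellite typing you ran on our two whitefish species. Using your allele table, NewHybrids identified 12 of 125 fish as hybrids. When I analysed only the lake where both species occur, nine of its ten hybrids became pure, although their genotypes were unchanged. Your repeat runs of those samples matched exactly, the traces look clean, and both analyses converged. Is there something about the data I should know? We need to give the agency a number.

Nothing you describe suggests a typing problem. Most likely, many of the 12 are false hybrids, and possibly all are, so I would not report that count. Microsatellite alleles can match in length through shared ancestry or recurrent mutation, and with only eight loci, chance sharing can make a pure fish look mixed. NewHybrids also estimates the parental allele frequencies and the proportion of hybrids from whichever fish you include, so unchanged genotypes can receive different answers.

Either run could be misleading. Removing the other lakes may have removed your best examples of pure fish, allowing real backcrosses to be absorbed into the parental groups. Alternatively, whitefish often differ considerably between lakes, and pooling them can make pure local fish look intermediate. If the other two hybrids came from lakes with no history of contact or stocking, that points to false calls.

First compare the nine fish's probabilities between runs, summing the hybrid classes. A shift from 0.6 to 0.4 means they were always uncertain, whereas 0.95 to 0.05 means they depend heavily on the baseline. Then plot a PCA and calculate FST between lakes within each species. If the lakes are similar, designate fish from the single-species lakes as references with the z and s options. If they differ, favour the local analysis. Try both Jeffreys and uniform priors, require a probability of at least 0.9, and leave the rest unassigned. Also run STRUCTURE with K = 2, treating disagreements as unresolved because it can miss real hybrids.

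Next, simulate a few hundred parentals, F1s, F2s and backcrosses in HybridLab or adegenet, and analyse them at realistic sample sizes and proportions to measure your error rates. If your original settings miscall a tenth of pure fish, which is possible with so few loci, that alone could explain 12 of 125. Confirming the candidates, or finding missed backcrosses, will take more markers, ideally 50 to 100 strongly differentiated SNPs.

For now, I would tell the agency: "No hybrids are confirmed yet. In the shared lake, one putative hybrid was flagged in both analyses and nine more in only one. The present markers can mislabel pure fish, so the true number could be zero." Give that lake's sample size, list the other two candidates separately, and note that later backcrosses could go undetected.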